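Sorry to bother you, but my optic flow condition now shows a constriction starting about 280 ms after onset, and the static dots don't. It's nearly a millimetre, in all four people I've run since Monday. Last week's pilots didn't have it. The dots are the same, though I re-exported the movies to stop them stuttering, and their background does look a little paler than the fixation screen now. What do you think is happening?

That is almost certainly a light reflex to the paler background. The latency and size both fit, and it appeared with the new movies. Motion onset can constrict the pupil too, but usually by much less.

The re-export probably changed your grey levels. The likeliest cause is a mismatch between full range (0 to 255) and limited range (16 to 235) video, which turns black into dark grey. A changed gamma or colour profile is the next possibility, especially if your background is mid-grey.

1. Take screenshots of the fixation screen, static dots, old movie and new movie as your experiment software displays them, and compare background pixel values. Black reading about 16 points to range, while correct black with shifted greys points to gamma.
2. Re-export with the original range and colour settings, keeping only the change that cured the stutter. If that proves awkward, draw the dots live or preload the frames as images.
3. Put fixation, static dots and flow through the same export and playback route, so that any remaining shift affects them all equally. Confirm the match with a photometer if you can borrow one.
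4. Run ten or so trials per condition on a colleague, including a frozen frame from the paler movie. Constriction to that frame, and little to the corrected movie, confirms the cause.

If a small constriction survives with luminance matched, it may be a real response to the now smoother motion. Showing the dots stationary for two or three seconds before they move will separate that from movie onset.

Treat the flow versus static pupil comparison in those four people as confounded and plan to rerun or replace them, since baseline subtraction won't remove a light response that begins with the stimulus. Keep both movie versions and note who saw which.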